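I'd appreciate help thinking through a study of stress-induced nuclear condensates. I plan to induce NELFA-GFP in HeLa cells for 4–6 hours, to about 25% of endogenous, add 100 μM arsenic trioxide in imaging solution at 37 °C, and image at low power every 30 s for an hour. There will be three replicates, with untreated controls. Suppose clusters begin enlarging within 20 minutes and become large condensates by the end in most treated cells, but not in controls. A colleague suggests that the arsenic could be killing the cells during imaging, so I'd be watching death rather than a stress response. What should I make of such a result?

For death to explain this, most cells would have to be dying within 20 minutes. Your dose gives about 200 μM arsenite, below the roughly 500 μM routinely used for 30–60 minutes to induce stress granules, from which HeLa cells can recover. Prolonged exposure would kill them, but that generally takes several hours or more, and rounding, blebbing or nuclear fragmentation would be visible in your movies. The untreated controls share the illumination and imaging solution, while the low expression makes an overexpression artefact unlikely. I would read the result as arsenic-induced NELFA condensation, an early stress response in living cells.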